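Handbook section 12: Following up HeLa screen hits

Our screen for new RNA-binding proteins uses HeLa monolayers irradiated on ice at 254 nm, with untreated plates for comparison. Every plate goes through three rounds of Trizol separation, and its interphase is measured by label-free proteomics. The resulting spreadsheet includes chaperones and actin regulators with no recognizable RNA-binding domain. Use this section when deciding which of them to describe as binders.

Most people first test irradiated against untreated plates and accept the significant hits. However, crosslinked complexes increase free-protein recovery at the interphase, so nonbinders can pass reproducibly. Treat the spreadsheet as UV-enriched candidates.

1. **Repeat with SILAC, combining equal numbers of irradiated and untreated cells before adding Trizol.** Sharing a tube equalizes their background.
2. Precipitate the chloroform-emulsified suspension with lithium chloride in isopropanol, since methanol also brings down free protein.
3. Compute bound over free protein as (CL − nCL)/(2 × nCL), where CL and nCL are the pooled irradiated and untreated intensities. Doubt values below 1, which mean mostly free protein, and scarce hits, which may reflect stray crosslinks.
4. **Blot equal, protease-free aliquots with and without RNase.** Call a protein a binder only if RNase strengthens its normal-mass band, showing that RNA had retarded it. Run nucleolin, β-tubulin, and unirradiated material as controls, and verify digestion by RNA staining.
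5. Send unshifted hits to an independent in-cell assay, because this blot can miss real binders.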